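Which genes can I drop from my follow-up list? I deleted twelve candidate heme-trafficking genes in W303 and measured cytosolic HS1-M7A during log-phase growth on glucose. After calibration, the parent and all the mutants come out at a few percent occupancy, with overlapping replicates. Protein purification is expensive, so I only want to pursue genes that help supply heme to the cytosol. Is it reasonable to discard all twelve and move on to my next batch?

Keep all twelve for now. A supply defect should lower occupancy, and your parent is already at the bottom of the scale. Even a mutant that lost most of its free heme would look the same.

That baseline is normal for W303. The 20-50% usually quoted for M7A comes from S288C-derived yeast, which carries a damaged HAP1 allele. W303 has functional Hap1 and holds far less free heme, although it is not short of heme overall.

Repeat the measurement with the tighter-binding HS1. Its reputation for being saturated also comes from S288C, and in W303 you can expect roughly 70% occupancy. For each strain, measure the eGFP/mKATE2 ratio R, get R_empty from heme-depleted cells and R_full from permeabilized, hemin-saturated cells, and compute (R − R_empty)/(R_full − R_empty). Then rank the genes by how far they fall below the parent relative to replicate noise.

The case for HS1 is inferred from sparse baseline measurements, so check that it is well loaded in your parent and responds to partial inhibition of heme synthesis. Your existing data argue only against large increases.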